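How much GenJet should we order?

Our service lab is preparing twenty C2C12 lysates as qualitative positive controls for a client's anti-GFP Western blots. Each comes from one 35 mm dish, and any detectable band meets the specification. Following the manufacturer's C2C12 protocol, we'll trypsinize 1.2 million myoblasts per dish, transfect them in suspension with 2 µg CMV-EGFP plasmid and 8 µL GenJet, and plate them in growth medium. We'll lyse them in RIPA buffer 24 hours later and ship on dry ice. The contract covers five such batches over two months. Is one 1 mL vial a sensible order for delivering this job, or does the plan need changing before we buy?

Twenty dishes at 8 µL each take 160 µL per batch, so five batches take 800 µL. A 1 mL vial leaves me 200 µL spare. If I make each master mix with ten percent excess, I use 880 µL and still have enough for about a dozen repeat dishes. That wouldn't cover repeating a whole batch, so I need to consider whether a complete failure is at all likely.

C2C12 cells can be awkward to transfect, but I'm following the manufacturer's protocol for this line, and the specification is only a detectable band. CMV drives strong expression in myoblasts and EGFP is stable, so even a modest transfected fraction should supply plenty by 24 hours. Variation between dishes doesn't matter for a qualitative control.

I notice that 1.2 million cells will crowd a 35 mm dish. That could encourage differentiation in a longer experiment, but one day in growth medium leaves little time for it, and the client only needs GFP. Some loss from trypsinization and transfection is also tolerable with so many cells. RIPA extracts soluble EGFP readily, and dry ice shipping preserves it for blotting.

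That leaves the reagent's lifetime. Two months is well within its normal refrigerated shelf life, and opening the vial for five batches shouldn't compromise it. The schedule also leaves time to reorder after an accident, so a second vial bought now would probably sit unused.

I'll order one 1 mL vial and keep the plan as written. It covers all one hundred dishes, with room for pipetting losses and a few repeats, and I'm confident the lysates will meet the specification.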